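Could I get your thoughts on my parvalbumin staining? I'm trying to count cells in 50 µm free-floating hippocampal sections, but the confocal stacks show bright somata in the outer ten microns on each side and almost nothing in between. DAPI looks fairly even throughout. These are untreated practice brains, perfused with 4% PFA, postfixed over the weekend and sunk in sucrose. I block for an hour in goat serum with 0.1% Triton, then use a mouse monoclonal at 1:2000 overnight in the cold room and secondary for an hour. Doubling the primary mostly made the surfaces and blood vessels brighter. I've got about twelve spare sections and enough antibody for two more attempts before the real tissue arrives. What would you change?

This looks like poor antibody penetration, probably worsened by the long postfix. DAPI is small enough to get through regardless. I'd increase the detergent and lengthen both incubations, since an hour of secondary could itself produce that pattern. The vessels are probably residual mouse IgG picked up by your anti-mouse secondary.

For the first attempt, use six sections. Block for two hours in 5% goat serum with 0.5% Triton. Incubate in primary at 1:2000 for 72 hours at 4°C, then secondary at 1:500 overnight, with 0.3% Triton and gentle rocking throughout. Run two sections exactly like that, two after antigen retrieval (10 mM citrate, pH 6, 80°C for 30 minutes), and two without primary, one of them retrieved. If vessels appear without primary, use a secondary specific to your monoclonal's IgG subclass or an anti-mouse Fab block.

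Judge the result in side views of the stacks, looking for similar cell numbers in the middle and near the surfaces. If it works, use the second attempt to confirm it. Otherwise, try the primary for 48 hours at room temperature with 0.02% azide.

For the real brains, postfix for between four hours and overnight, and cut at 30 µm if the center stays weak. Hold off counting until labeling spans the full depth, or you'll undercount badly.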